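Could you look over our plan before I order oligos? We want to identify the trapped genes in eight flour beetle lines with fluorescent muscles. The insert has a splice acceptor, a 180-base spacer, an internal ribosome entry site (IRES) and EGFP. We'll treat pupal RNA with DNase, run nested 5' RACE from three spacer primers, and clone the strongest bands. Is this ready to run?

All your detection depends on one stretch of a molecule that may exist in several versions. A test built for the expected version can be silent on the others, and silence looks like absence. Sugar chemists meet this when an enzyme that removes terminal galactose from ordinary standards leaves certain capped fish egg chains untouched, so galactose that is there goes uncounted.

Your equivalent of the capped chain would be a message without the spacer. Splicing can pass over a trap's designed acceptor and use a cryptic one just short of the reporter, removing spacer and IRES while fluorescence persists. I know this only for one mosquito construct, so your beetles may differ. If they don't, you could abandon good lines as RACE failures, or mistake a scarce isoform for the main one.

Please change the order to three primers within EGFP's coding sequence, avoiding stretches shared with any other fluorescent marker. Try 200–300 bases from the start codon for reverse transcription, then 120–180 and 50–100 for the nested reactions. Clone the surprisingly small bands as well. Their sequences should show which acceptor is used, so find where each leaves the cassette and compare that position across lines.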